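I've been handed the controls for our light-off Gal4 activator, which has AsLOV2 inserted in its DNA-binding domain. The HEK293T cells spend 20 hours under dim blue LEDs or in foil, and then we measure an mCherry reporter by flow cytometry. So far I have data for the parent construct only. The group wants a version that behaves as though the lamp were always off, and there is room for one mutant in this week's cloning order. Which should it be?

My reflex is C450V, but preventing the flavin adduct needn't prevent signaling. Overnight, that mutant can still switch roughly twentyfold when the parent switches over a hundredfold, as can the supposedly lit I532E/A536E. I'll order Q513L (full-length phototropin numbering), which disrupts the glutamine relaying flavin changes to the Jα helix and can abolish the response. Reports differ between labs, so I'll run it beside the parent for the full 20 hours. I'll keep it only if its background-subtracted dark/light ratio is near one and its output resembles the unlit parent's.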